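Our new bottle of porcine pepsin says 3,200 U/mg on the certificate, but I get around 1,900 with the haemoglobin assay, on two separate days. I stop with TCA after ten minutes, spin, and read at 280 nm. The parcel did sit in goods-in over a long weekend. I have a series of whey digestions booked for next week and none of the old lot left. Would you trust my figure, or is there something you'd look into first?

I'd provisionally trust your figure, but first check that the certificate uses the same unit definition and conditions. The usual unit is an A280 increase of 0.001 per minute at pH 2 and 37 °C, and other methods aren't interchangeable. Dry pepsin generally tolerates a weekend at room temperature, so the parcel is a lesser suspect unless it got hot or damp.

Two matching results can still share a bias, so do one more assay. Confirm that the 2% haemoglobin is at pH 2.0 and fully warmed. Make the pepsin stock fresh, keep it on ice and stay at or below pH 6.5, since it is irreversibly inactivated around neutrality and above. Run several dilutions in 10 mM HCl, around 5 to 30 µg/mL, against blanks given TCA before enzyme. If the weaker dilutions give higher U/mg, you were outside the linear range. Check the volume and path length terms in your calculation too.

A little borrowed pepsin of known activity is the quickest decider: if that also reads 40% low, suspect the assay.

If you still get 1,900, keep your booking and dose on that. For 2,000 U/mL in the final digest, you need 1.05 mg/mL instead of 0.63. Use this bottle for the whole series, and send the supplier your data to request a replacement.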